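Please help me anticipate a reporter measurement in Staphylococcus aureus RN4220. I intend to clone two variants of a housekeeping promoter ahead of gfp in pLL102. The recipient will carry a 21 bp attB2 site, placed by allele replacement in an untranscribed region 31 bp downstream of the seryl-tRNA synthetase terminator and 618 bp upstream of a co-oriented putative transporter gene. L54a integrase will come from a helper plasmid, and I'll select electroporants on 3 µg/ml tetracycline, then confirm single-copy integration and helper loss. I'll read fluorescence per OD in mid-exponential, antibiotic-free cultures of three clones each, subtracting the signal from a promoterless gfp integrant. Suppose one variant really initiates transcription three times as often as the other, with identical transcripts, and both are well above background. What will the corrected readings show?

Let's start with what the reader sees, which is mature GFP plus autofluorescence, divided by turbidity. With identical transcripts, we have the same translation and message decay. At equal copy number and growth rate, maturation and dilution also match, so GFP per cell should follow initiation rate.

What else could make it glow? We have a well-expressed synthetase gene upstream, and some transcription could pass its terminator or start within the vector. If our promoters did nothing, we would see that signal plus autofluorescence, which is just what the promoterless integrant measures. To distort the corrected ratio, read-through would have to interfere substantially with one promoter more than the other. Behind a terminator, with both signals well above background, that is unlikely.

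Next we might worry that the attachment site or the integrated plasmid disturbs the neighbours. We are beyond the synthetase terminator, and 618 bp probably leaves the transporter's promoter intact, although transcription from the plasmid could alter its expression. But all three strains carry essentially the same insertion. To change our answer, the disturbance would have to depend on the promoter variant and appreciably alter growth or GFP production. Modest changes in a putative transporter are unlikely to do that, and we would notice a growth difference in the OD readings.

So we should see about three times as much corrected fluorescence per OD from the stronger variant. If the background were 100 units and the weaker variant read 600, the stronger would read about 1,600, giving us corrected values of 500 and 1,500.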